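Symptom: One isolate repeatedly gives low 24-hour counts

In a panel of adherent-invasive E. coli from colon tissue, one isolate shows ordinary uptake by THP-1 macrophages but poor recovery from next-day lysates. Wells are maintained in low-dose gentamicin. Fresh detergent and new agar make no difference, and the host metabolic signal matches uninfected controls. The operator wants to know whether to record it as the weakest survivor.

Replace the gentamicin medium with antibiotic-free medium for the final two hours, then plate the supernatant as well as the lysate. Your isolate may be escaping alive into the drug, which mimics clearance and can leave bulk host viability unchanged.

1. Run the whole panel this way. Wash at least twice at the changeover, plating the final wash to reveal leftovers.
2. Recover all the supernatant before rinsing, and concentrate it by centrifugation if colonies are scarce.
3. From supernatant (S), lysate (L) and baseline (L0) counts per well, calculate retention as L/L0, release as S/(S+L), and recovery as (S+L)/L0.
4. Check each isolate for division in this medium by microscopy or serial plating of macrophage-free supernatant. Flat optical density can hide early growth. Cut the drug-free period if multiplication starts within it, and never extend it overnight.

Poor retention with little release supports clearance. With substantial release, record survival as unresolved. Release can vary about tenfold between isolates, but evidence on how much loss it explains is thin, so sample several periods before estimating that.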